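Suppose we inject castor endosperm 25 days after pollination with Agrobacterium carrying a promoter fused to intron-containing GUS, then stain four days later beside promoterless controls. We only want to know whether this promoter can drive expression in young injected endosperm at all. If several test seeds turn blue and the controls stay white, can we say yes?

Best answer: Bacterial GUS would be the obvious objection, but the intron rules it out.

Wounding such young seeds does risk losing them, perhaps because their cells are still dividing. Castor injected at 20–30 days nearly all aborts within 20 days, so oil experiments use about 40 days, when synthesis is fastest, and still allow for 50–60% losses.

Some of yours may abort too, even within four days. But abortion misleads only when the answer depends on later survival or on survivors being representative, and you are asking whether expression is possible. A lost seed cannot undo the staining in another. Inject at 25 days as planned, and if you see that pattern, say yes.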